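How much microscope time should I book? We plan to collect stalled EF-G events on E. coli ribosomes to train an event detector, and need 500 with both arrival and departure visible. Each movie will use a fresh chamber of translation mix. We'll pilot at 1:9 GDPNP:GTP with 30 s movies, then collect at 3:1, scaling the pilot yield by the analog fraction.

Running down the reagents over a long session needn't worry you, since each movie gets fresh mix.

The weak point is extrapolating a count while assuming that duration stays put. If a stalled enzyme gets free by swapping inhibitor for substrate, enriching the inhibitor also postpones its escape.

With more GDPNP, many of your events will outlast the movie or the dye. The slow fraction also falls short of the analog fraction at high ratios. You would book too little time and train on the shortest stalls.

EF-G's long events become several times longer as well as more common over this range, probably through nucleotide exchange on the ribosome. At 3:1, plan for a mean of 15 to 20 s, with some lasting about a minute.

Pilot 1:9, 1:2, 3:1 and GTP alone at one total concentration, using movies of several minutes and a bleaching lifetime near three minutes. Fit each ratio's slow lifetime and fraction separately, censoring truncated events. Then divide 500 by the best measured yield of complete long events per hour.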